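Tau protein can turn up in neurons downstream of a pathway given a toxic dose of tau-encoding vector. It looks like protein passing between cells, yet dying terminals may simply be releasing vector, so that their neighbours make tau themselves.

Similarly, light used to silence inhibitory neurons can, if too bright, leave mouse cortex firing in bursts irreversibly. Later trials may then miss those neurons' normal role. In each case, pushing hard damages the tissue that was supposed to supply the answer.

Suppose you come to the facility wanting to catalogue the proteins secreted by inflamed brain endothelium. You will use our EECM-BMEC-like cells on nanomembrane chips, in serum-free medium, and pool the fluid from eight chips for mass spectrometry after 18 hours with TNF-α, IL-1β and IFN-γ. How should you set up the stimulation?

The stimulus must leave its target intact for the whole collection, because injury adds signals of its own and removes normal ones. Excess cytokine, like excess vector, could put proteins where you would mistake them for exported products. Like excess light, it could also hide a real response, since lost cells secrete nothing.

Neither comparison gives the safe dose, which here is inexplicably low. Do not borrow the usual 1 to 10 ng/ml. Overnight, 25 pg/ml of each cytokine disrupts most of these barriers, and 50 to 100 removes cells. We ask users to pilot 0, 1, 10, 25, 50 and 100 pg/ml in their collection medium. Check the full membrane by phase contrast before harvesting, then compare ICAM-1 and nuclear counts with same-day controls. Submit samples from activated, fully covered chips, taking 10 pg/ml as your first candidate.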